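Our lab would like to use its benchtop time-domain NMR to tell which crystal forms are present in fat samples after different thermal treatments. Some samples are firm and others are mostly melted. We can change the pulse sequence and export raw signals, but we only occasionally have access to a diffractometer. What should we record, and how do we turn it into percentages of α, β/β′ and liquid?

Collect roughly 100 µs of free induction decay and continue with CPMG echoes through the liquid decay, working near 20 MHz. Resist assigning one function to each phase. The α term can soak up poorly described β/β′ signal, inventing as much as a quarter or so of the total and misnaming the main crystal in your soft samples.

Instead, run non-negative least squares on the entire trace with preset shapes. Keep α tightly bounded, using exp[−½(t/T)²] at 20 equal steps across 11–13 µs. Let β/β′ have two families: exp[−½(Bt)²]·sin(At)/(At) at 40 equally spaced A values across 0.145–0.190 rad/µs, and exp(−t/T) across 17–45 µs. Include semisolid exponentials from 50 µs to 2 ms and liquid ones from 2 ms to 1.2 s. Each exponential family needs 100 logarithmically spaced values. Choose B once by minimising residuals for well-tempered fat; it should land around 0.060–0.067 µs⁻¹.

Add up each class, divide by the grand total and quote semisolid separately. Expect approximate answers, with β and β′ unresolved. Support comes only from cocoa butter, so spend your diffraction time on representative firm and soft samples.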